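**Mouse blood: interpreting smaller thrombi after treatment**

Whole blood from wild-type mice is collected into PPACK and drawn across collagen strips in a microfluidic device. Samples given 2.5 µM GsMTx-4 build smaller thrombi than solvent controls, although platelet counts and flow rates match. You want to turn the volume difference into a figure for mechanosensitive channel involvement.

**Problem:** Percentage inhibition against solvent is the customary figure, but it can exaggerate mechanosensitive involvement. This dose also weakens platelet P2X1 calcium responses by around 40%, and P2X1 helps thrombi grow in whole blood.

**Remedy:** Repeat with 1 µM NF449 alone (N) and NF449 plus GsMTx-4 (NG). Report 100 × (1 − NG/N) as the GsMTx-4-sensitive percentage under P2X1 blockade. Potency may vary between species, so first confirm that NF449 eliminates the calcium response to 10 µM α,β-methylene ATP in washed mouse platelets supplied with external calcium and 0.32 U/mL apyrase.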